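Dear Mara,

A fruit fly can lose a transposon cleanly, give a PCR band of normal size, and still make no detectable protein from the gene, possibly because of a small regulatory lesion some distance away. Anyone who keeps only lines with obvious deletions throws that mutant out. Antibody staining would find it.

Something similar happens with membrane complexes. Capturing one subunit brings down its partner, but capturing the partner often fails to return the favour, perhaps because a tag is buried. Insisting on both directions excludes real members. In each case, a trait of the textbook positive has become an entry requirement, and the survivors make the textbook look right.

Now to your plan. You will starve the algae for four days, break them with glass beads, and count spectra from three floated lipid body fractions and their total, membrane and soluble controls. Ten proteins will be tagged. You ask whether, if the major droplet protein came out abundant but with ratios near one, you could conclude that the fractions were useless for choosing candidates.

Enrichment is your equivalent of the shortened band or the reciprocal capture. Demand it, and you may discard both a usable preparation and its main residents. The analogy only raises the doubt. What is known of these crude fractions is that a true coat protein can be abundant without being enriched over any control, possibly because shed coat ends up in the controls too.

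So don't condemn the fractions on that ratio, or take a cutoff from it. Confirm intact droplets by staining. Keep proteins with at least two peptides that appear in all three replicates, and admit the top 10% by length-normalised abundance with no further condition. Set aside obvious contaminants and fill most slots from the top, without letting induction or a predicted hydrophobic anchor overturn the order. Evidence for this ranking is thin, so verify every fusion against a neutral lipid stain.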